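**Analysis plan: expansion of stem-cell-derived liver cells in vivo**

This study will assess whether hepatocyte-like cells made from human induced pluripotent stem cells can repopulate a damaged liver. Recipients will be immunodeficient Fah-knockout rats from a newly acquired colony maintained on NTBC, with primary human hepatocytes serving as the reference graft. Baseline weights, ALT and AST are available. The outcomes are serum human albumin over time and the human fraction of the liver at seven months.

**Rationale.** NTBC will be restored on dates fixed before transplantation. Waiting for weight loss, as is usual in mice, tends to rescue rats too late because their weight is a poor indicator of hepatic injury. The resulting deaths would leave few, selected animals for analysis. Dose reduction alone is insufficient, as uninterrupted 0.2 mg/L is typically fatal in about three weeks.

**1. Calibrate the concentration.** In small untransplanted groups, we will seek substantial injury with prolonged survival, starting at 0.2 mg/L. We expect 0.05 mg/L to behave like withdrawal and 0.5 mg/L to injure only mildly.

**2. Calibrate the duration.** We will select the longest injury phase tolerated through repeated cycles, using survival, ALT, AST and fibrosis. Seven days is the default, since nine can be expected to kill about half. Ki67 staining must show that cycling drives a few percent of host hepatocytes to proliferate and that retrorsine suppresses this.

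**3. Prepare the recipients.** Rats maintained on 5 mg/L will receive 30 mg/kg retrorsine intraperitoneally on day −14.

**4. Lock the schedule.** Unless calibration indicates otherwise, both arms will receive **0.2 mg/L for 7 days and 5 mg/L for 4 days**, repeated from day −7 to study end. Staff will sign off each dated change. Weight loss or clinical signs may prompt early rescue or euthanasia, but no injury phase will be lengthened.

**5. Transplant.** On day 0, each rat will receive 2.5 million cells through the portal vein.

**6. Measure and compare.** We will plot individual albumin trajectories and quantify the human-marker-positive fraction of whole sections from three lobes. Deaths, early rescues and low plateaus will be reported by arm. Successful primary grafts may occupy roughly a third of the liver, so near-complete replacement is not a success criterion.

**Limitations.** The regimen has a narrow evidence base, and the contribution of scheduling has not been isolated from dose and retrorsine. Steps 1 and 2 check its suitability for our colony. Stem-cell-derived grafts may expand differently from primary cells.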